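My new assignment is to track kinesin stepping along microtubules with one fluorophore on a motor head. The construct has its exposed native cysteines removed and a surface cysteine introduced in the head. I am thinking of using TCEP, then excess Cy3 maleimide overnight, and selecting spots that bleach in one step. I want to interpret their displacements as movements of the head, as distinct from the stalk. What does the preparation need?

First I must free that thiol: 10 mM DTT, 30 minutes, room temperature. The cytochrome b5 T70C disulfide dimer survives TCEP, possibly through unsuitable treatment conditions, and my kinesin might do likewise. Overnight maleimide also labels amines, so a moving spot that bleaches once could be dye on the stalk.

I'll desalt thoroughly, confirm unlinked chains on a nonreducing gel, and label immediately, trying fivefold dye for two hours beside a cysteine-free control. I'll collect stepping traces once tryptic peptide mapping places dye solely on the engineered cysteine.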